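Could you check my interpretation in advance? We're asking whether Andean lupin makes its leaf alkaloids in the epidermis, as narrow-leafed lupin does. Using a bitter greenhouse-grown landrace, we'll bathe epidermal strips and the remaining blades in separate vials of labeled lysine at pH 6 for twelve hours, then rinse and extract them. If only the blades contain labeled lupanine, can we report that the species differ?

Your claim would rest on something missing from a tissue that had spent half a day on its own. Taking an organ apart can change what its pieces produce and retain, so such a blank may describe the preparation more than the plant.

Narrow-leafed lupin itself could give you that result. Its epidermis is a major producer, yet loses nearly all its alkaloids within hours in medium. The cause is unknown, and I can only suspect that Andean lupin shares the behavior. If it does, you could announce a species difference that doesn't exist. Compare unlabeled lupanine in strips before and after bathing, and distrust their lack of label if that pool collapses.

For the real test, let intact detached leaves draw up the lysine through their petioles, and peel them at harvest, straight into liquid nitrogen. Borrow the narrow-leafed conditions as a starting point: 5 mM label, with three or more leaves at 0, 6, 10, 18 and 24 hours. Claim a different source only if it leads in labeled lupanine and percent labeling, precursor delivery doesn't explain the lead, and imaging or biosynthetic gene expression agrees.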